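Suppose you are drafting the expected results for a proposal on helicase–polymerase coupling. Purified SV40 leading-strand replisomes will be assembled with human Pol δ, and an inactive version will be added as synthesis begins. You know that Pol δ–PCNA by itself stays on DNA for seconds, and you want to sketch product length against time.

Let v be the average synthesis rate, including pauses, and T the time when the resident polymerase would leave unaided. For one idealized, washed fork without competitor:

L(t) ≈ v × min(t, T).

Free active enzyme can extend the abandoned end, adding a length E(t). Dead enzyme that merely occupies that end removes E(t). Dead enzyme that displaces the resident also substitutes an earlier time, D, for T. Both reduce a late endpoint relative to active enzyme, so only D < T identifies displacement.

You cannot borrow T from isolated Pol δ–PCNA, because with T-antigen it lasts minutes. At these forks dead enzyme enters only after dissociation. Uninterrupted single-molecule runs even measure longer with dead or active competitor, possibly through helicase stabilization, though that is unproven.

Therefore propose time courses with titrated dead enzyme, matched active enzyme and a washed, competitor-free baseline. Draw the curves rising together at first. Let the active curve continue, and level the dead curves at a dose-independent plateau, no earlier than the baseline.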